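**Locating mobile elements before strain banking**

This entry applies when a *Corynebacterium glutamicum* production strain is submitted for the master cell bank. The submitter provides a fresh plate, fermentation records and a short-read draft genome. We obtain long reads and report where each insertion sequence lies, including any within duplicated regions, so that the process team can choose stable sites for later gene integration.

A hurried map can merge duplicated regions and misplace their insertions, because bead-beaten DNA may be only 2–8 kb long. Detergent alone is no remedy, since these cells resist it.

1. Collect 25 ml of saturated LB culture at 4,000 × g for 5 minutes to remove the medium.
2. Suspend the cells in 2 ml of 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A, with 2% each of SDS, Tween-80 and Triton X-100. Omit nothing, because the individual contributions are unknown.
3. **Add 30 units of Zymolyase 100T.** Although this bacterium has no yeast glucan, the preparation also supplies protease, which may help breach the envelope.
4. Hold at 50°C for 30 minutes to encourage proteolysis, then at 37°C for 3 hours. Rising viscosity signals the release of long DNA.
5. Recover the DNA with phenol:chloroform:isoamyl alcohol followed by isopropanol, inverting to limit shear.
6. Look for about 20 kb on a gel, since a smear under 10 kb suggests damage. Evidence across strains is lacking, so also process each new strain without enzyme.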